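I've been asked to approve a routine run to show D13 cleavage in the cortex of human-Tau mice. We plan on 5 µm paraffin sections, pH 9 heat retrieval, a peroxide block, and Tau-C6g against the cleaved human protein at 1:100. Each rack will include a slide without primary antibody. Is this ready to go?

The molecule's identity rests wholly on the primary antibody, and our only control leaves that antibody out. Such a control tests the detection reagents. It stays blank however many wrong targets the primary binds.

And under this protocol Tau-C6g does bind something else, still unidentified: it stains wild-type mouse brain, where its epitope doesn't exist. We could get crisp neurons and a clean control with no cleaved Tau at all.

So I can't approve it as evidence of cleavage. I'll ask for frozen cortex and run a denaturing blot, 20 µg per lane, with wild-type lysate alongside. For a standard I'll digest 200 ng of recombinant human Tau with 330 ng of Caspase-6 at 37°C for one and four hours. I'll accept a Tau-sized band that is missing from wild-type brain and undigested Tau. No band will mean no verdict, because Tau-C6g can overlook cleaved Tau from brain even on blots.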